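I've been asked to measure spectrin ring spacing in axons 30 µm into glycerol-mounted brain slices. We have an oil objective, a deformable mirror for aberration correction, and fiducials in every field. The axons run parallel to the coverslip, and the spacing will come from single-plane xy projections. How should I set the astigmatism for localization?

Drift is the obvious concern, but the fiducials let me subtract it.

I notice that I'd be encoding height in spot shape, far from the calibration surface. With mismatched indices, higher-order spherical aberration survives correction and rounds the spots, compressing z. For a 3D measurement I would raise the astigmatism with depth, using simulations to keep the calibration curve constant.

That compression may well happen here, but it can only spoil an answer that uses z. Rings along a horizontal axon are separated laterally, and projection discards their heights. I'll correct aberrations as usual, keep the ordinary coverslip preset, fit x and y, subtract drift, and take the spacing from the autocorrelation along each axon.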